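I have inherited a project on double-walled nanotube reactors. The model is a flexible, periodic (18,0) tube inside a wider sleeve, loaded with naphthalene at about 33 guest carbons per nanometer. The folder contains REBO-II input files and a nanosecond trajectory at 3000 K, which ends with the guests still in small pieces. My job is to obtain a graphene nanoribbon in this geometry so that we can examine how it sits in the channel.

Bound hydrogen is probably blocking fusion. If a hydrogen-free rerun gives fused rings, that confirms it. More heat would destabilize the host, so I need weaker C–H bonds. It is tempting to cut them by 1 eV or more, but hydrogen also caps the edges that keep a ribbon flat. Stripped carbon tends to close into cages or another tube.

I will therefore keep every hydrogen and change only β in the C–H attraction, B·exp(−βr), from 1.4344 to 1.54 Å⁻¹. That takes the bond from 4.53 to about 3.8 eV. Because the useful window can be just 0.01 wide, I will scan 1.50–1.57 in steps of 0.01, holding each run at 3000 K for 1 ns before minimizing.

I want many hexagons, a mean guest-atom distance from the best-fit plane of around 0.7 Å, and roughly 0.3 bound hydrogens per guest carbon. Hydrogen-rich fragments mean raising β, while bare, curled edges mean lowering it. These settings rest on a few small systems, so I will check them in my sleeved tube with several packings.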